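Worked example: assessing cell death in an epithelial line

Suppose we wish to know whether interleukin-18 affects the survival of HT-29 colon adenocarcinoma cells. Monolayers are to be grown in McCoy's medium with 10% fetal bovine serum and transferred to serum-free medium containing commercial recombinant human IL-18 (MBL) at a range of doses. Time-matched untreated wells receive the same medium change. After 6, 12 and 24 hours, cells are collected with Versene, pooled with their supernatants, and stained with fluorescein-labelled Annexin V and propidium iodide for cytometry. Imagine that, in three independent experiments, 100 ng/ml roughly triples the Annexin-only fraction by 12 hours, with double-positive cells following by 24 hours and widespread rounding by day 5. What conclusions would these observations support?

The observations support the conclusion that IL-18 at 100 ng/ml promotes death of serum-deprived HT-29 cells, with the features of apoptosis.

Annexin-only cells have exposed phosphatidylserine but still exclude propidium iodide. Their increase at 12 hours, followed by double-positive cells at 24 hours, is the sequence expected when early apoptosis progresses to loss of membrane integrity. The later rounding fits, although it says little about mechanism. Pooling the supernatants ensures that detached cells are counted, and the time-matched wells account for serum withdrawal and handling.

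We might ask whether something else in the recombinant preparation is doing the killing. The usual candidate is endotoxin, but at a typical commercial limit of 1 unit per microgram, this dose would deliver only about 0.01 ng/ml. HT-29 cells respond weakly to endotoxin, especially without serum to supply its accessory proteins, and tolerate far larger amounts. Contamination is therefore an implausible explanation, and we can reasonably attribute the reproducible, roughly threefold rise in early apoptotic cells to IL-18.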